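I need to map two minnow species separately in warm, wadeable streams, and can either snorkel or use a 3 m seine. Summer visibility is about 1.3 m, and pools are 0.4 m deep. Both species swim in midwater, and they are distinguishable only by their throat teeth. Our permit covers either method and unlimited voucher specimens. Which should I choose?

Permission to keep fish would be most people's first concern, but the permit settles that.

These are active targets in passably clear water, where demanding a capture can turn presences into apparent absences. For chub and dace, snorkeling often does two to three times better than a small seine, even with little more than a metre of visibility, probably because net-dodging fish can still be watched.

That benefit depends on a sighting counting as a species record. I can't examine throat teeth through a mask, so any number of sightings would leave me unable to draw either map.

I'll use the seine. I'll sample reaches of 100 to 200 m at least twice, preserve vouchers labelled by reach and visit, and examine the teeth in the laboratory. Those identifications will go into an ordinary occupancy model for each species.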